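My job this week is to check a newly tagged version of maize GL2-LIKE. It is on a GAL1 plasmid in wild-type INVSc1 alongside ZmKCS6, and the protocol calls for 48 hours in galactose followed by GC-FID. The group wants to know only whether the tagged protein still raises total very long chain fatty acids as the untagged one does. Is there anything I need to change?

The endpoint here is total amount. This induction would mislead me if I were asking about longer chains, because the pair stops at 28:0 under it and reaches 30:0 with GPD in glucose for 72 hours. But the increase in quantity shows up well under GAL1, where I can expect the untagged protein to roughly double output. Recloning would add nothing to this answer. I'll induce for 48 hours as written, include empty-vector and single-gene controls, and compare the tagged and untagged totals against the synthase alone.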